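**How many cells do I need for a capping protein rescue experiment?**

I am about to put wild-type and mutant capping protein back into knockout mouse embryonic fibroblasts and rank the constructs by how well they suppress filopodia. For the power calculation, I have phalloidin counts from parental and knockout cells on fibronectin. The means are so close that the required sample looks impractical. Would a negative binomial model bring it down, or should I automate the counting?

**Best answer:** First find a surface on which there is something to rescue. On fibronectin, these knockouts can develop excess stress fibers and focal adhesions with no gain in filopodia. An inactive construct would then score as well as wild type, however many cells you counted. The same knockouts can make plenty of filopodia when adhesion is weak.

Redo the baseline like this:

1. Set out bare coverslips, others treated with 0.01% poly-L-lysine for 30 minutes and rinsed in water, and others given 20 µg/mL fibronectin for an hour.
2. Put sparse parental cells and two or more independent knockout clones on every type. Normal cells respond to coating too, so controls cannot be shared. Use one serum concentration, as deposited matrix increases adhesion to glass.
3. Try 3, 6 and 18 hours. Keep the first time when everything has attached and the parental cells have finished spreading. Neither these times nor the poly-L-lysine recipe is validated for this assay.
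4. Add prewarmed 4% paraformaldehyde for 20 minutes, pipetting slowly to keep loose cells.
5. Collect and project phalloidin confocal stacks. Set exposure on the knockouts, which may be several times brighter.
6. Record filopodia per cell and length from edge to tip. Subtract parental from knockout values on each surface, and compare the gaps.
7. Stain for vinculin, since big adhesions and dense stress fibers with few filopodia point to masking. Film cells on the weak surfaces to rule out retraction fibers.

If both clones show a clear gap on a weak surface, run the rescue there, with parental and empty-vector controls. There is no dependable effect size to borrow, so base your power calculation on the fraction of your own gap that you need to resolve and on the variation between independent platings. Present the final ranking as applying to that substrate.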